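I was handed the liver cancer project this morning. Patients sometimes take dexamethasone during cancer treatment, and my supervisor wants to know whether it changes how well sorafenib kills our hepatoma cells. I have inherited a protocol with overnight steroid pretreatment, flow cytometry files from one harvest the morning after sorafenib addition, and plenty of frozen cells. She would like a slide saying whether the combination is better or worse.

My first impulse is to plot those files, but one harvest cannot tell me which group ends up with more survivors. In kidney tubular cells, dexamethasone can hasten erastin death and then protect hours later. Glutathione falls, yet receptor-dependent ferritin induction and reduced labile iron seem eventually to matter more. That evidence is limited to one line, so I need to check ours.

I'll fix the pretreatment and sample until the sorafenib controls are mostly dead. At each harvest, within each replicate, I'll divide the annexin V/7-AAD double-negative fraction for the combination by that for sorafenib plus vehicle. I'll claim a switch only if the ratio goes from under 1 to over 1 with a treatment-by-time interaction.

Sorafenib can kill in other ways, so I need ferrostatin-1 and deferoxamine rescue before calling this ferroptosis. I also want early and late glutathione, ferritin and labile iron readings, including steroid alone. Those provide only correlation, so ferritin knockdown would come next.

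The slide will show the ratio against time.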